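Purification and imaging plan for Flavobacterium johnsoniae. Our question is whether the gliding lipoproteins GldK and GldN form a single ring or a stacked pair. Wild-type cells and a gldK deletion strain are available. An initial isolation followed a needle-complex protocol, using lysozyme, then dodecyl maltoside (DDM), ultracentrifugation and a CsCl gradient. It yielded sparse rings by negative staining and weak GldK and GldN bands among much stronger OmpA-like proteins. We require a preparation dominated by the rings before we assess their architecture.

The customary protocol adds lysozyme to intact cells, where it may digest the wall incompletely. The remaining fragments appear to link OmpA-like proteins into large particles that accompany the rings even through CsCl.

We will therefore start with lysis in 1% DDM, followed by clarification and 40 minutes at 140,000 × g. The critical step is to disperse this pellet in digestion buffer (50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors, 0.5 mg/mL lysozyme), hold it at 37 °C for 15 minutes, and pellet it again. Discarding the supernatant should remove the released contaminants. Banding will then use 30% (w/v) CsCl at 215,000 × g for 17 hours.

The effect of timing alone is unproven, so a split sample will receive early or late lysozyme. We will accept fractions whose main bands are GldK and GldN by mass spectrometry, provided the deletion strain lacks the rings. Pairs that separate in 0.3% lauryldimethylamine oxide will be treated as possible stacking artefacts, and we will allow for lost inner-membrane partners.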